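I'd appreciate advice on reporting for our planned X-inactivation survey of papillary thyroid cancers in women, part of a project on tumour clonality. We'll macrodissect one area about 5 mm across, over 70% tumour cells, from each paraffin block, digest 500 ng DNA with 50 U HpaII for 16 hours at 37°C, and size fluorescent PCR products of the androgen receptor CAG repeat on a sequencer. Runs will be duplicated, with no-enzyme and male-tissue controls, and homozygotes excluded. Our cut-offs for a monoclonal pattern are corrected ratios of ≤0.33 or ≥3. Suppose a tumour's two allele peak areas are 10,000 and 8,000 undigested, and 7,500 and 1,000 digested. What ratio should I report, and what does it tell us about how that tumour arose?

I'll start with what the peaks measure. HpaII cuts the unmethylated, active allele, so the surviving product represents the methylated, inactive X. The digested ratio is 7,500/1,000, or 7.5, and the undigested ratio is 10,000/8,000, or 1.25. Dividing gives 6.0, which implies that about 86% of the sampled cells have the first allele inactive.

Could the small peak mislead me? Incomplete digestion would generally pull the ratio towards one, and the generous digest and male control make it a minor concern. Stroma can readily explain that peak: 70% uniform tumour mixed with 30% balanced normal cells would give 85:15, almost exactly this result.

Now I ask what I would see if the tumour had arisen from several cells. X inactivation is fixed early in development, and the descendants of each cell tend to stay together. In thyroid epithelium, the resulting patches are large, roughly several millimetres to a centimetre across. An area 5 mm across covers only about 20 square millimetres and can easily fall within one patch. Several neighbouring founder cells would then share an inactive X and give the same ratio as a single founder. Even normal thyroid sampled at this scale often looks monoclonal, and neither the no-enzyme nor the male control can reveal that.

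I would report a corrected ratio of 6.0, or 0.17 with the alleles reversed, which meets your cut-off for a monoclonal pattern in the sampled area. I would add that this is compatible with a single-cell origin but cannot distinguish it from a multicellular origin within one patch. Equally sized samples of adjacent normal thyroid would show how much skewing exists there already. A claim about origin would need independent evidence, such as several shared somatic mutations across separate regions of the tumour.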